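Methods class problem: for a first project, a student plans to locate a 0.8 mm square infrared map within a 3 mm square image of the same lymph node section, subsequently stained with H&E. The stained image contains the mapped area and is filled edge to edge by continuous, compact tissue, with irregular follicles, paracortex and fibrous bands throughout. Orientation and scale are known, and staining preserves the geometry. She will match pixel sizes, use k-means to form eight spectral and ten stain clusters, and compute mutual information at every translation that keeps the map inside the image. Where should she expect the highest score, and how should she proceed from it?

Mutual information measures how well the label of a pixel in one image predicts its label in the other. The clusters need not correspond one to one, so having eight spectral and ten stain classes is no obstacle. Both methods must simply respond to the same structure, and here they do. Follicles, paracortex and fibrous bands differ in nuclear density and collagen content, which affect both infrared absorption and H&E color. At the true translation their boundaries coincide, since orientation, scale and geometry are preserved.

A wrong position could win if the score rewarded something other than anatomy. Small overlaps can inflate mutual information, but every allowed translation uses the whole map. Blank slide can produce a strong match between unrelated tissue edges, but this field is filled with compact tissue. Repeated structures could also compete, and placing one follicle over another may well give a secondary peak. However, irregular follicles and their surrounding bands are unlikely to line up twice across a 0.8 mm window.

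Chance agreement is the remaining concern. Even assuming coarse 25 µm pixels, the map supplies about 1,000 pairs for a joint histogram of 80 cells. For independent pixels, the sampling bias is roughly (7 × 9)/(2 × 1,000), or 0.03 nats, against a ceiling of ln 8, about 2.1. Spatial correlation raises that background, but a wrong position still matches only some patches, while the correct one matches boundaries throughout the map.

The highest score should therefore fall at the true location, to within a pixel or so, with little risk of a false maximum. She should take that translation, view the overlay as usual, and proceed with the analysis.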